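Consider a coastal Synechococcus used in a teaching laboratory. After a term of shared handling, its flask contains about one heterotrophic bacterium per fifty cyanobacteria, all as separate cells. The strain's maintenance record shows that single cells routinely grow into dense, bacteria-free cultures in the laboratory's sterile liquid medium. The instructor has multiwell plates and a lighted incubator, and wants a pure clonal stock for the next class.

Ordinary liquid dilution is appropriate for this culture. It fails when isolated cyanobacteria depend on heterotrophs, because the clean wells are then the ones that do not grow. Such strains can be spotted at about one cell per drop, and dried completely, on a 0.2 µm membrane over soft agar containing live helpers. Here, the maintenance record shows that single cells thrive alone, so that arrangement is unnecessary. The well walls already prevent bacteria from swimming between isolates.

Count an exponentially growing culture, dilute it to one cyanobacterium per mL, and dispense 200 µL per well. The mean input is 0.2 cells, so exp(−0.2), or about 82%, of wells should remain empty. About nine in ten occupied wells will have one founder. The chance that a well receives a heterotroph is 1 − exp(−0.2 × 0.02), or about 0.4%.

Incubate as usual and select several pigmented wells. Retain those that leave marine broth clear for three days and contain no SYBR-stained cells lacking chlorophyll. A second dilution round strengthens confidence in clonality, and purity should be checked again after expansion.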